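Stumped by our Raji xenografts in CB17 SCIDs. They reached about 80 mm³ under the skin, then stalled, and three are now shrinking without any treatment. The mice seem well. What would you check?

I'd suspect immune rejection first. CB17 SCIDs retain NK cells, macrophages and complement, and some become leaky with age, producing functional T and B cells. Growth followed by regression in healthy mice fits that well.

Check their ages, then compare regressors with stalled and unimplanted mice for serum mouse immunoglobulin and blood CD3, CD19 and CD49b. Use CD49b or NKp46 because this background lacks NK1.1. T cells or substantial immunoglobulin in the regressors would point to leakiness, while their absence leaves innate rejection open. Take one shrinking tumor now, before it disappears, for H&E, human CD20, Ki-67 and mouse CD45.

Next, test the cells for mycoplasma, confirm their STR profile, and check whether the culture was overgrown at harvest. If anything is off, thaw an early vial. If you used Matrigel, much of that 80 mm³ could also have been a plug that is now resorbing after a poor take. Histology would show matrix with few human cells.

For the repeat, I'd use NSG mice aged six to eight weeks, with five million log-phase cells in 50% Matrigel. Put the same preparation into five SCIDs, since growth only in NSGs implicates the host. If you need SCIDs, use young ones and consider anti-asialo GM1, though both NK depletion and NSG hosts will compromise therapies that depend on NK killing.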